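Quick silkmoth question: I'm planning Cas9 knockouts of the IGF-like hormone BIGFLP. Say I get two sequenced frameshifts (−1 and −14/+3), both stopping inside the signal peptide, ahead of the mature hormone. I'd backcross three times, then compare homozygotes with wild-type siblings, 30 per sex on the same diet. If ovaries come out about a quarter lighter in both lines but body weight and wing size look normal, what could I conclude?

The useful detail is that both stops fall inside the signal peptide. Small frameshifts can leave working protein through a downstream restart or exon skipping, so I did wonder whether some hormone might still circulate. But a product starting beyond the lesion would lack an intact signal peptide, so it would not enter the secretory pathway to be folded and released. Rescue would need an unusual transcript that restored both the reading frame and secretion in each allele. It is reasonable to treat these as nulls.

Getting the same phenotype from two independent alleles, after three backcrosses and against wild-type siblings, also makes a stray background mutation an unlikely cause.

You could conclude that BIGFLP is needed for the ovaries to reach their normal weight, with its loss costing about a quarter, and that it is largely dispensable for body weight and wing size on this diet. Because the animals are otherwise normally sized, the lighter ovaries reflect a selective effect on that organ.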